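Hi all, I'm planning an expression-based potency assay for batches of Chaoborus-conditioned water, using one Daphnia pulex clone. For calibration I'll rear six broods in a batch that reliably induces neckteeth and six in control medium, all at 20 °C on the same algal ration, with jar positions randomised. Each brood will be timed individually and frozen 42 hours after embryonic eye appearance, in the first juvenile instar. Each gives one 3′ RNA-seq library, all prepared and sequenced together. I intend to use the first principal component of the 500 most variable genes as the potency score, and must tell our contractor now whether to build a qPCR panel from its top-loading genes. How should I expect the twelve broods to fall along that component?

With one clone, one temperature, one ration and randomised jars, little genetic or environmental variation should remain. Preparing the libraries together removes the obvious batch effect, and the conditioned water induces reliably, so I am not worried about a failed treatment. But the first component follows whatever varies most, and I need to ask what else differs among these broods.

Neckteeth arise from a small patch of epidermis, whereas the RNA comes from whole animals. There should be some systemic response too, but I would expect mostly modest changes in a limited set of genes.

Meanwhile, a first-instar juvenile is passing between moults within roughly a day. Its entire epidermis switches cuticle proteins, chitin enzymes and proteases on and off in steep waves. A couple of hours could change many of those transcripts severalfold, and selecting the 500 most variable genes would favour exactly that coordinated programme.

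Does individual timing remove this? It narrows the spread, but eye pigment appears gradually, and the clock then runs for 42 hours. A five per cent difference in developmental rate adds about two hours to any scoring error. Pooling siblings helps little, because they develop together and share the offset.

The kairomone might itself shift moult timing enough to separate the groups. However, that shift would have to exceed the scatter among broods, and even then the score would respond to anything in a water batch that altered developmental speed.

I therefore expect the twelve broods to spread along the first component by moult phase, with induced and control broods interleaved instead of forming two groups of six. I think this clearly more likely than clean separation, though it remains a forecast. I would tell the contractor not to build the panel from those loadings. When the calibration data arrive, my one check would be whether the top-loading genes are mainly cuticle and moulting genes that vary about as much within treatments as across the whole set.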